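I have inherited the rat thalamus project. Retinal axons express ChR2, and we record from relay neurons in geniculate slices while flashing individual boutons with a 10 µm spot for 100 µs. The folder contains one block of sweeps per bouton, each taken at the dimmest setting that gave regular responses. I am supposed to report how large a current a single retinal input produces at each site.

One dim setting cannot tell me whether these boutons were releasing normally. A terminal barely driven by light can produce miniature-sized successes, so I could be missing over half the current. That concern comes from a cerebellar synapse, and reports elsewhere are inconsistent. I need to test it in thalamus.

First I'll reopen the sweeps and look at least 10 ms past each flash for late, scattered onsets. Then I need new recordings, climbing from ineffective light through several energies with 80–100 repeats apiece. For every bouton, I'll follow success amplitude, failures, latency and jitter separately.

My number will be the mean success at the first energy where amplitude and failures have stopped changing and onsets cluster tightly. I won't mistake early growth for a second axon, though another jump after the plateau would worry me.

To establish isolation at that brighter setting, I'll walk the spot away in 2 µm moves and expect silence within roughly 10 µm. I'll also compare amplitudes with miniatures and electrical responses, then finish with TTX.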